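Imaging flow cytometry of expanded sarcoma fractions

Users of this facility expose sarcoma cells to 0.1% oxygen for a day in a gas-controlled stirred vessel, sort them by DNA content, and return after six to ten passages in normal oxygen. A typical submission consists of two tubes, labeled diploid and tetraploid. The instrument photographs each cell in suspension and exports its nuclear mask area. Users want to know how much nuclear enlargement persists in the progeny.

1. Request never-hypoxic diploids of matching passage as the reference, or unexposed parental cells if none exist. This is the essential step. Exposed diploids can acquire large nuclei well after reoxygenation, so comparing only the usual two tubes may show almost no difference when both are enlarged.
2. For new projects, sort both ploidies from exposed and unexposed vessels with a cell cycle reporter, since DNA content alone confuses diploid G2/M with tetraploid G1.
3. Run every fraction and the parental line after sorting, every third passage, and at use, keeping mask settings fixed. This shows which population shifts and whether the reference is stable. The drift is known from only one line, so test for it in each new one.
4. Plot log2(mask area / reference median) on shared bins so that tubes are comparable. Give median ratios and percentages beyond the reference's 95th percentile.
5. Recheck DNA content in every tube, because its label describes the day of sorting. Review initial purity and replicate the sort, as tetraploid carryover can imitate delayed conversion.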